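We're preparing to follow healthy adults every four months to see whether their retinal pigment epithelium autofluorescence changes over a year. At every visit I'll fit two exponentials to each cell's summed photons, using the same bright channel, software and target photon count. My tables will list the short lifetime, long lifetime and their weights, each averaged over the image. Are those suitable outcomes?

Yes. These components repeat poorly when you follow an individual cell, which is where phasor coordinates help, and switching to pixel fits midway could create a false change. You are using one method throughout and drawing conclusions from image averages, which repeat well. Since labs' experiences vary, confirm that agreement on forward and backward scans during baseline quality control. Then fit as usual by maximum likelihood, with at least 300 photons per cell and without one-pixel borders or partial cells. Report the averaged lifetimes and weights at each visit as planned.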